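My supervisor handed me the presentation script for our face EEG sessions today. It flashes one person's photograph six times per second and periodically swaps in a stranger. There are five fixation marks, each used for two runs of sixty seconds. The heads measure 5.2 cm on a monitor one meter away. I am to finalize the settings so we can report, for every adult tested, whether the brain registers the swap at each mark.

I work out the visual angle first: 2 × arctan(2.6/100) is about 3°. I can see the appeal of fitting everything near the fovea, but there is no clear sign that this abolishes fixation effects, and it badly weakens the identity signal. With our run lengths, about six adults in seven would fail at one mark or more.

So I will set the height to about 11.7 cm, giving 6.7°. Going larger buys little further detection. I can then hope for roughly two thirds to pass everywhere.

For each mark, I will pool occipitotemporal electrodes and sum the swap-frequency harmonics, leaving out multiples of 6 Hz. My criterion is z > 1.64, where z is the peak minus the mean of nearby noise bins, divided by their SD. I must not approve the size because the 6 Hz response looks good, as it would at 3° too.

If sessions get cut to one mark, I will choose just below the nasion. Evidence favoring that spot is slim, so I will check it with repeated pilot runs.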